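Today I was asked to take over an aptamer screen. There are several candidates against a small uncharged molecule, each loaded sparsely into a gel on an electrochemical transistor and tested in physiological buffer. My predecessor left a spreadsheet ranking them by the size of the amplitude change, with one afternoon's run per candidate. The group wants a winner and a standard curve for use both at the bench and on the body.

The spreadsheet has no temperature column and no signs. That worries me, because these devices apparently sense refolding, and temperature changes the shape an aptamer starts from. One candidate could read downward when cool, show nothing in between and read upward when warm, binding throughout. I won't blame weak entries on the uncharged target, since capacitance changes can evidently give signals even with so little DNA in this much salt.

So I will start again with three gels each and matched nonspecific DNA, controlled at 18, 21, 25, 30, 35 and 37 °C. Each temperature gets its own settled blank, ΔV₀, followed by rising doses at 15 minutes apiece. I will tabulate signed R = ΔV − ΔV₀ and, where it clearly beats controls, fit R = Rmax·c/(KD + c) against free ligand to get an apparent KD.

Wherever R disappears or flips, I will add temperatures and check binding by calorimetry. The winner must stay strong in one direction from bench to body, or we need a thermostat. With only two cortisol aptamers as precedent, I may find no reversal.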